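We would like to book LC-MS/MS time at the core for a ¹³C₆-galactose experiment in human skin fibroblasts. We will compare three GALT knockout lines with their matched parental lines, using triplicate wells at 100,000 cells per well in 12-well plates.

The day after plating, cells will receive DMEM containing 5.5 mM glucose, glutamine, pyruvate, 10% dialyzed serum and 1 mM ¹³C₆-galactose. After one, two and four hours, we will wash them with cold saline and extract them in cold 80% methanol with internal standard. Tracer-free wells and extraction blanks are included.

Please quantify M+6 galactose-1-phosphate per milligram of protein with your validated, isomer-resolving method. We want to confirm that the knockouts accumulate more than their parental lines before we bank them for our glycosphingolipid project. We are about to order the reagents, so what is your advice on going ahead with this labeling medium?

Glucose at 5.5 mM will compete with 1 mM galactose for transport, so my first question is whether enough tracer gets in. I expect it will. Competition at these concentrations should slow entry without stopping it, and galactokinase does not appreciably use glucose. In the knockouts, the galactose-1-phosphate it makes has lost its main exit, while parental cells can pass it on through GALT. One to four hours should be enough for that to show by LC-MS/MS.

The glucose also helps the comparison. Without it, the knockouts could suffer more energy stress than their parents, and falling ATP or cell loss could distort the result. With glucose, glutamine and pyruvate present, I expect both to stay healthy over such a short exposure. Dialyzed serum keeps free unlabeled galactose from diluting the tracer, and 100,000 cells should barely dent the supply.

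The knockouts may arrive with a larger pool of unlabeled galactose-1-phosphate from routine culture, but you are measuring M+6, so that pool will not be counted as new accumulation. Parental cells will send more label into glucose-1-phosphate and glucose-6-phosphate, which have the same mass as your analyte and could mask the contrast in a pooled hexose phosphate peak. The isomer-resolving method removes that concern. Unequal growth after plating is handled by protein normalization, and three matched pairs make it unlikely that one clone's unusual uptake or kinase activity would decide the outcome.

The parental signal may be near or below the quantification limit with this many cells. That would prevent a precise fold change, but a clearly measurable knockout signal above that limit would still answer your question, with the tracer-free wells and blanks establishing background. The three time points also mean you do not have to guess when the separation becomes clear.

I am confident that this medium suits the confirmation you want before banking, and I expect clearly higher M+6 galactose-1-phosphate in the knockouts. Go ahead with the reagents and book the instrument time as planned.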